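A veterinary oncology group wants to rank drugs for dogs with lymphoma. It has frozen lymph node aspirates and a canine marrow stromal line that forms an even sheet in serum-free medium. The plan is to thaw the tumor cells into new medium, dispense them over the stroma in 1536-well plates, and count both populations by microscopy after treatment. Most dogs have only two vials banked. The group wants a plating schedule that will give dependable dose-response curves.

The even sheet was seen without tumor cells on it. Primary human leukemia cells arriving in fresh serum-free medium can detach stroma that stays intact alone, and canine lymphoma might do likewise.

Consider how a count arises. Software outlines each nucleus and classifies it. If the sheet tears and rolls into mixed clumps, outlines merge, stromal counts drop and tumor counts scatter. Dividing by vehicle counts cannot cancel an error that differs between wells, so the layer must be protected at plating. Medium previously exposed to stroma reduces detachment, for unknown reasons.

1. Six days before thawing, seed separate dishes of stroma in growth medium.
2. Three days before thawing, at about 70% confluence, rinse them with PBS and switch to serum-free screening medium.
3. One day before thawing, seed washed stroma into assay plates in fresh screening medium.
4. On the day, centrifuge the medium from the dishes and immediately suspend the tumor cells in the undiluted supernatant.
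5. Leave the volume V in each well and gently add V/2 of suspension. The conditioned fraction is (V/2)/(V + V/2), or one third. For N cells per well, the suspension density is N/(V/2). Start with 900 stromal cells in 4 µL and 5,000 tumor cells in 2 µL, which requires 2.5 million per mL. Titrate for a continuous layer and separable nuclei.
6. After 24 hours, add drugs in minimal volume, and image 72 hours later.

Inspect for holes and clumps before dosing and at readout, check vehicle counts, and repeat screens with strong detachment.

The evidence is limited and comes from human leukemia on one stromal line, so run several plentiful canine samples in both media. Where both layers hold, final viability and potency should agree as closely as independent repeats do. If the benefit carries over, condition routinely, because one vial's good behavior does not guarantee the next.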